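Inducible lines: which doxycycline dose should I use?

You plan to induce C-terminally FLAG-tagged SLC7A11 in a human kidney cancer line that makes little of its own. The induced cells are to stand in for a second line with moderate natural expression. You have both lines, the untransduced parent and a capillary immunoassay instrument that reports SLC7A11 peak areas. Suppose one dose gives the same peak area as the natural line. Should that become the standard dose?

Choose the dose by measuring cystine uptake. A low-expressing human cancer line given tagged SLC7A11 can need more of the protein than a naturally moderate line to import a similar amount of cystine. Equal peaks look convincing because abundance broadly tracks uptake among unmodified lines. However, a capillary peak, like a Western band, reports only how much protein is present, so the dose that equalises peaks can leave transport too low.

1. Measure uptake in the natural line and the untransduced parent. The ratio between them is your target. Expect roughly two- to fivefold for a moderate line, and use your own measured value.

2. For the assay, grow cells in 12-well plates and use medium containing 5 µM cystine and 0.04 µCi of [14C]cystine. Keep the cells unstressed, since hydrogen peroxide raises uptake. Include wells with the SLC7A11 inhibitor erastin to confirm specificity.

3. Assay several doxycycline doses alongside the natural line. Include at least one dose whose peak exceeds the reference peak, or the series may stop short of the activity you need.

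4. Check for a mismatch by running all the lysates together, with no signal saturated. For each sample, divide uptake per microgram of lysate protein by the loading-normalised SLC7A11 signal. A reproducibly lower ratio in the induced cells means that matching peaks would undershoot.

5. Label each dose by its uptake relative to the parent, because the level can reverse a later conclusion. Under 1 mM hydrogen peroxide, overexpression giving about five times parental uptake protects cells, while about nine times sharply increases death.

The amount of extra protein needed is not established, so a fixed correction to the peak area cannot replace the assay. Adopt the dose that reproduces the natural line's uptake, even if its peak is larger.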